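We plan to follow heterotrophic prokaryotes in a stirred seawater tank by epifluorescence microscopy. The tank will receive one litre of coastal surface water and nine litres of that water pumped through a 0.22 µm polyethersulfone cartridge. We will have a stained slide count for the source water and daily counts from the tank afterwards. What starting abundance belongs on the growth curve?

Let the source abundance be N. Unfiltered water, forming fraction D of the tank, contributes DN. The cartridge passes a fraction f, about a tenth, favouring small cells and shifting taxonomic proportions. Filtered water therefore contributes (1 − D)fN. Adding these gives:

N₀ = N × [D + (1 − D) × f]

Since f depends on membrane material, measure it as filtrate count over source count, both blank-corrected, or assume 0.12 without counts. Here that gives 0.21N, double the obvious 0.10N. Plan on that value, and anchor the curve with a time-zero slide.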